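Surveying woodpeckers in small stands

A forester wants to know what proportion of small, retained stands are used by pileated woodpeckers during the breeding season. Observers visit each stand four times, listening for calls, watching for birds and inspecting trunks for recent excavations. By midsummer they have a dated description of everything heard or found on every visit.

Accepting every record tends to overstate occupancy, because calls carry across boundaries and old excavations can look new. Grade individual observations instead. An excavation that appeared between visits is unambiguous, whereas one that merely looks recent is ambiguous. For each sign and grade, fit P(detection) = z·p + (1−z)·f, where z is the stand's unknown occupancy state (0 or 1), and p and f are that record type's own true and false detection probabilities. Fix f at zero for unambiguous observations. Provided these are never wrong, the stands they confirm let the model separate the two rates.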